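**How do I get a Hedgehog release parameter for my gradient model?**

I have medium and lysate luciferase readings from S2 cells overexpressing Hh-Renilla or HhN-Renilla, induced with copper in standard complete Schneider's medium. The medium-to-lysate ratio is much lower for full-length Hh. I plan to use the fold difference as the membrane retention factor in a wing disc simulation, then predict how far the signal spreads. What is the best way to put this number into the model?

Using that fold difference directly could build too much retention into the model and distort the predicted range. It attributes the whole gap to the cholesterol anchor, although some of your cellular Hh may never have acquired one.

Hh gains its anchor through self-cleavage, with cholesterol as a reactant. Insect cells make no sterols, and complete medium can fall short when Hh is overexpressed. The leftover precursor sits mainly in the endoplasmic reticulum, adding lysate signal while supplying little to the medium. Your priority is to repeat the measurement with enough cholesterol.

1. Once transfection is complete, give both constructs a water-dispersible cholesterol supplement. Try 0, 0.5×, 1× and 2×, where 1× means 4 µL of a 250× concentrate per mL. Add a carrier-only control if you can.

2. Keep it in every medium change. One workable schedule is five days of supplementation followed by 36 hours in fresh supplemented medium with 100 µM copper sulfate.

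3. Probe lysate blots for the signalling domain. Calculate f = processed/(processed + precursor), using the bands near 56 and 80 kDa respectively.

4. Select the lowest dose that brings f to a plateau without harming cells, using cytoplasmic firefly luciferase to follow their health.

5. Recalculate R = medium activity/lysate activity. If supply was limiting, expect higher f and R for Hh, with no increase in R for HhN.

6. Use R/f to approximate release relative to mature cellular Hh. This assumes equal brightness of both forms and release of only the processed form. Report f and the dose with it.

Even then, do not turn the gap from HhN into an anchor strength. HhN accumulates in the endoplasmic reticulum and Golgi, so it is not a freely secreted reference. Treat R/f as a loose constraint from overexpressing cultured cells, and test your wing disc predictions over a range of retention values.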